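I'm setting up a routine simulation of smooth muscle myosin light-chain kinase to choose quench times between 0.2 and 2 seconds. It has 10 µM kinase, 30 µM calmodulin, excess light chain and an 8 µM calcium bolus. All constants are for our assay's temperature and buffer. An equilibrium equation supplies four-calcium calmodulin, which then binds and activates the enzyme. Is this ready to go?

Best answer: People usually question whether the constants suit the assay, but yours match it. What catches my eye is that one stage of a fast sequence has been given no duration, although it requires several binding events from a limited stock. Whenever sites compete for ligand and fill on different timescales, the fully occupied form can fall well short of its calculated level.

Your bolus must spread across 120 µM of calmodulin sites, with the N-lobe exchanging rapidly and the C-lobe loading slowly. I suspect that you will predict product too early, and choose quench times that catch very little.

The warning comes from monomeric CaMKII models. With calcium limiting and only seconds available, equilibrium loading can yield 100 times or more the autophosphorylation of lobe-resolved kinetics, probably because both lobes are rarely occupied together. Barring partly loaded calmodulin from the kinase pushes output down, but merely severalfold, so the errors don't cancel. These factors aren't experimentally confirmed, and you can't borrow them as corrections for your enzyme.

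Before fixing your times, build a kinetic version with nine calmodulin loading states, each able to bind your kinase with its appropriate constants. Subtract every bound ion from the bolus, and make sure that four-calcium species sum to 2 µM or less. Compare the two versions from 0.2 to 2 seconds, and if they disagree, schedule the quenches from the kinetic one.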